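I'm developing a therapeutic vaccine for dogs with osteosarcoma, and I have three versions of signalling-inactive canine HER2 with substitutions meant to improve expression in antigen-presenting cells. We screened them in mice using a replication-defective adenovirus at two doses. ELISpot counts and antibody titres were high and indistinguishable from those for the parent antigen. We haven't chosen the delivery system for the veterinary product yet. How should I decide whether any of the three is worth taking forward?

Most people would first dilute the adenovirus further, then keep the parent if the curves still overlapped. Very low doses might reveal something, but another tie would not settle the matter. Dilution cuts the number of cells receiving the gene, while each recipient may still make enough protein to cover for an inferior design. With your product format undecided, you could lose a useful antigen. Support for this idea is limited, and it should not be assumed for dogs, so check it as follows.

1. Change to less potent delivery, which is the step that matters most. Try 1.5 µg of mRNA in lipid nanoparticles as an intramuscular prime and boost in mice. For an antibody-only question, try 5 µg of protein in squalene emulsion.
2. Run the parent alone first. Adjust the dose until responses are clearly detectable yet well beneath those you saw with adenovirus.
3. Size the four-way comparison. Ten mice per group is a starting figure, refined by n ≈ 16(s/log10 F)², with s the standard deviation of log10 responses and F the fold improvement you care about. If s were 0.3, detecting a doubling would take about 16. Allow extra for testing three variants.
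4. Assay everything against the parent antigen. Calculate variant-to-parent ratios and confidence intervals without pooling platforms.
5. Test cells from the species you will treat, since expression gains can be species dependent. Split monocyte-derived dendritic cells from about six dogs among the four vectors, confirming that they are transduced. Measure surface HER2 and viability after 48 hours, plus autologous T cell expansion if you can.
6. Advance a variant that repeatedly wins a sensitive comparison and is no worse in your eventual delivery system. Confirm its folding with conformation-specific antibodies. Abandon variants whose intervals exclude a useful gain in these tests too.

You will still need direct evidence that the finished vaccine controls tumours better.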